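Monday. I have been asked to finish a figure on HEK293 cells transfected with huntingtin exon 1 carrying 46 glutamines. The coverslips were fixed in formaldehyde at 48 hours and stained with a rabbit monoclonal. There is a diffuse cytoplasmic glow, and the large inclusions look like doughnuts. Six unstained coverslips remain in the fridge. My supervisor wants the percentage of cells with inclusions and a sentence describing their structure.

It would be easy to write that the middle is too dense for antibodies. But a different clone can fill such doughnuts, even one binding the same domain. Both my sentence and my percentage could reflect the reagent, so the spare coverslips go to a co-stain.

1. I will look up exactly where our rabbit antibody binds. Clones against the C-terminus or the mixed stretch between the proline repeats tend to show diffuse protein and rims. Those against the hydrophobic face of the N-terminal helix show inclusions only weakly.

2. Assuming ours is a rim type, I will pair it with a mouse antibody against the pure proline repeats. This matters most, because it tests two epitopes on one inclusion. Repeat antibodies can reach interiors, but they miss some inclusions and show diffuse protein poorly, so I need both. I will skip retrieval, which might alter the difference, and include untransfected cells.

3. I will borrow more than one repeat clone. Clones sharing an epitope can perform differently depending on glutamine length and sample, so one failure would tell me little.

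4. I will draw a line through the center of every inclusion found in either channel, compare the two profiles, and mark it ringed, filled or unlabeled for each antibody. My percentage will use inclusions from either channel. The size of the single-clone undercount has not been established, so there is no correction factor to apply.

5. If the mouse signal fills the rabbit ring, I will write that rim and interior differ in epitope availability and that general antibody exclusion is unlikely. If everything gives rings, I will list penetration, masking and epitope loss as unresolved.

If no second antibody arrives in time, the legend will say only that this epitope was detected at the rim, a clone-dependent pattern that demonstrates neither a hollow nor a sealed core.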